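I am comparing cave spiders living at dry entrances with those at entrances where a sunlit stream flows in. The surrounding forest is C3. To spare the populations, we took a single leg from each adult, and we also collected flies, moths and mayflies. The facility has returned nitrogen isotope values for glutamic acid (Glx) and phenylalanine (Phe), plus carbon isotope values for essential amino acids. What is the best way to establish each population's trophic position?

The Glx−Phe difference in a leg builds up along the food chain. It starts near +3.4‰ in algae or −8.4‰ in C3 plants, and grows by about 7.6‰ with each ordinary consumer. The spider then appears to add a mere 1.9‰. The textbook equation reads that last increment as a quarter of a step, leaving trophic position (TP) about 0.75 short. Your calculation therefore needs a separate spider term.

1. For every sample, find Δ = δ15N_Glx − δ15N_Phe.

2. Use the carbon data to estimate each individual's algal share of protein, f. Stream insects raised on washed-in leaves count as terrestrial. An error of 0.1 here costs about 0.15 in TP.

3. Set the starting difference to β = 3.4f − 8.4(1 − f).

4. For the legs, apply TP = 2 + (Δ − β − 1.89) / 7.64. Keep 7.64 as the divisor, because it describes the steps below the spider.

5. For insects, apply TP = 1 + (Δ − β) / 7.64 with their own f. Resist anchoring them at 2, as microbes can lift detritus feeders to about 3.

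6. Check the 1.89‰, since the evidence is sparse and only indirect for web builders. Take spider Δ minus the Δ of the lowest-level prey, separately for chains based on algae, live plants and litter. Each result is an imprecise upper limit, and values much smaller than 7.6‰ speak against the textbook figure.

7. Simulate the uncertainty, varying f and the measurements along with spider enrichment (SD 1.39‰), ordinary enrichment (0.6‰), algal β (0.9‰) and plant β (1.6‰).

8. See whether each population stands roughly one level above its diet-weighted prey.

The contrast between entrance types does not depend on the spider constant, although the absolute positions do. Predation among spiders will be undercounted. Do not transfer the constant to cave centipedes, other predators or bulk nitrogen measurements.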